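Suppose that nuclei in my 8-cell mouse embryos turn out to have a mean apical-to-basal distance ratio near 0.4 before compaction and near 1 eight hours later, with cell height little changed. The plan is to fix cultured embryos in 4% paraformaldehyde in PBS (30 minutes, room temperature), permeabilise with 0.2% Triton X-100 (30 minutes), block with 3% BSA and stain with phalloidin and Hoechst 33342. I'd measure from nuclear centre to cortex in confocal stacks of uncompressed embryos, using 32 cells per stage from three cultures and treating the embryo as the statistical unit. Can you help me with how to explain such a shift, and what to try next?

It helps to turn your ratios into distances. A ratio of 0.4 puts the nuclear centre about 29% of the way from the apical to the basal cortex, and 1 puts it halfway. In a cell roughly 30 to 35 μm tall, that is a shift of about 6 to 7 μm.

Could compaction move your landmarks around a stationary nucleus? Cells do flatten against each other, but with height little changed, both surfaces would have to shift outwards by several micrometres together, which is hard to reconcile with a compacting embryo. Shape change may contribute a little, and comparing the nucleus with the cell's 3D centroid would show how much. Fixation shrinkage and axial distortion are also weak explanations. Uniform scaling cancels in a ratio along one line, and you would need a stage-specific, one-sided distortion of a fifth of the cell's height.

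I'd read this as real movement of the nucleus from an apical position towards the cell centre during compaction and polarisation. The likeliest explanation is a changing balance of cytoskeletal forces, with microtubules and their motors moving the nucleus as the apical domain forms and actomyosin reorganises. Look at the individual values too, since a mean near 1 could reflect general centring or a mixture of apical and basal nuclei.

Next, image live embryos with H2B and membrane markers, ideally adding ezrin, to time the movement against compaction and polarisation. Then apply nocodazole or an actin inhibitor after the 8-cell stage begins, ending before mitosis and scoring compaction as well, since actin disruption also blocks that. If microtubules are required, test kinesin, dynein and nuclear coupling through a dominant-negative KASH construct. Inhibiting aPKC would test the role of polarity, and following the next division would show whether nuclear position predicts symmetric or asymmetric cleavage.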